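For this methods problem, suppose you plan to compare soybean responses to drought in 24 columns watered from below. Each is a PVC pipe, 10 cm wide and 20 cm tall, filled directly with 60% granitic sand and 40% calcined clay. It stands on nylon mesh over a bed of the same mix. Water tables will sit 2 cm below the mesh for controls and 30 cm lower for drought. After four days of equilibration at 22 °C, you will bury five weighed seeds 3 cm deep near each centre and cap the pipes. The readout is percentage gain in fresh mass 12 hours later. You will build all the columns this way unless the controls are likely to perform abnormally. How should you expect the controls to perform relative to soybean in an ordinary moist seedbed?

The seeds will sit 20 − 3 + 2 = 19 cm above the control water table. At about 0.1 kPa per centimetre, that gives an equilibrium matric potential near −1.9 kPa, wetter in energy terms than most seedbeds.

Could that be too wet? Flooding can injure soybean through rapid uptake and oxygen shortage, but the large pores in sand and calcined clay should have drained at this height. Capping is also unlikely to matter, since five seeds will use little of the column's oxygen in 12 hours.

Could drainage instead leave the seeds short of water? Coarse media lose conductivity steeply as they empty, and a seed can dry its immediate surroundings. However, five seeds of roughly 0.2 g would need only 5 × 0.2 = 1 g to double their mass. Moist calcined clay provides a substantial local reserve, the sand improves contact, and dry seeds pull far harder than the mix holds. Uptake should slow mainly as the seeds hydrate, as it does in soil.

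The mesh could interrupt resupply, but it has the same mix on both sides and lies only 2 cm above the water, so it should stay wet. The less certain point is initial wetting, because a coarse mix packed dry might not wick to seed depth in four days.

I expect the controls to imbibe about as they would in an ordinary moist seedbed, so I would build the columns. I am moderately confident, as grain size is unspecified. Wet the mix thoroughly and let it drain to equilibrium. Also check the treatment contrast in the first pair, because drought seeds at 19 + 30 = 49 cm experience only about −4.9 kPa, and any slowing will depend on reduced conductivity and contact.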